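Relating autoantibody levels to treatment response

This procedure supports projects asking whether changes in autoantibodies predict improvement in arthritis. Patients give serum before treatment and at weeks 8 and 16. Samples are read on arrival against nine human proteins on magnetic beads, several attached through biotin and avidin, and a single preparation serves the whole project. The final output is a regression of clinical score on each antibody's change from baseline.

1. Plan for frozen beads before testing any baseline. Refrigeration can shift unstable antigens, especially biotinylated ones, in either direction. That shift would enter the regression as patient change, even after plate-wide normalization.
2. Suspend newly blocked beads in PBS (pH 7.4), 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. A single freeze requires no glycerol.
3. Immediately store one-plate portions of 60,000 beads per region at −80°C, away from light, so that every visit gets equivalent beads. Refrigerate one set.
4. A day later, titrate positive serum in triplicate on both sets, because tolerance cannot be assumed for human proteins. Look for matching curves and a coefficient of variation below roughly 10%. Otherwise, couple that protein fresh in small batches.
5. Thaw, resuspend and pool a new set for each run, since refreezing is untested.
6. Finish within six months. This limit is only a rule of thumb, so include freshly thawed control serum on each plate and investigate any antigen's upward or downward trend before fitting the regression.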